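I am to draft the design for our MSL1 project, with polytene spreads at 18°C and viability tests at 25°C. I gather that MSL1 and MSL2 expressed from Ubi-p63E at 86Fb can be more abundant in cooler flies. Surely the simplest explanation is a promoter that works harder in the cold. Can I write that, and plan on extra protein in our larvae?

I can do neither. Adult msl-1-null females co-expressing wild-type MSL1 and MSL2-FLAG do have more of both at 18°C, but the cause could lie in the promoter or the proteins, and a larval increase is unproven. I will state only the adult effect. Then I will split a cross between temperatures and blot sex- and stage-matched glands for both proteins, using one gel, twofold dilutions and total-protein loading. Similar levels will preserve our design. If a difference survives an independent rearing, I will first try running both assays at 25°C.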